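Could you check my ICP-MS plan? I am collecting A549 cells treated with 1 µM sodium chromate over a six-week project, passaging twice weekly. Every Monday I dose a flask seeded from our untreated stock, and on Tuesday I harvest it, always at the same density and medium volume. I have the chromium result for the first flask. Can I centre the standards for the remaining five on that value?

Yes, centre them on that value. A first-day reading becomes a poor guide when the same cells stay in chromate through weeks of passaging, where the level can settle well below it. Your flasks each come from untreated stock and see chromate for one day. You therefore have six repeats of the same acute exposure, and the first is a sensible guide to the others.

1. Prepare standards around the first digest's concentration, for example from one fifth to five times that value, in the same acid matrix as the samples.
2. Keep the exposure at 24 h, and continue to hold density and medium volume steady.
3. Include a digestion blank and untreated cells with each batch.
4. Divide the chromium amount in each digest by the product of cell number and mean cell volume, then subtract the untreated background.
5. Plot the results by week to spot drift in the cells, dosing solution or instrument.

If a digest exceeds the top standard, dilute it and run it again.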